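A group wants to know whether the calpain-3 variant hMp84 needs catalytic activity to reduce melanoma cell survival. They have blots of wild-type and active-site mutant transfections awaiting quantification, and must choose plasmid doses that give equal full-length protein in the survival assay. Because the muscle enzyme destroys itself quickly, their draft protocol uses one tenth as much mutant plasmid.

The dose follows from what sets band intensity. Let protein be made at rate s, with first-order rate constants a for self-cleavage, b for cleavage by other proteases and d for other losses. Near steady state, full-length wild type is s / (a + b + d).

Mutation removes only a, leaving s / (b + d). The mutant-to-wild-type ratio is therefore R = 1 + a / (b + d).

A tenfold correction requires self-cleavage to dominate. That is plausible for muscle calpain-3, but splicing can change a, and cell type can change b. For hMp84 in melanoma cells, expect R near one, with substantial intact protein and similar fragments from both constructs. The draft would underdose the mutant, making its harmlessness uninterpretable.

Start with equal plasmid amounts. Since the supporting evidence is qualitative and transient expression only approximates steady state, measure R from loading-normalized 84 kDa bands at about 24 hours, checking floating cells too. Adjust doses only if those bands differ, and verify inactivity with a substrate. At matched protein levels, expect essentially only the wild type to reduce survival.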